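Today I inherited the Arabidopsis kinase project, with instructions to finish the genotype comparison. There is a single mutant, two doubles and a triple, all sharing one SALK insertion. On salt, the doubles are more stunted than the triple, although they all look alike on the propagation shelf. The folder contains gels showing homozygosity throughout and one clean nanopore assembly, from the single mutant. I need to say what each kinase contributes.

My first impulse is to apply that assembly to all four, since the flanks should travel with the insertion. But tight linkage only preserves whichever version each parent had. If the stock was mixed, my lines could differ by a large rearrangement and still give these gels and look alike without salt.

So I will trace the founders, get long reads from each line's experimental seed generation, and assemble each locus separately. I also need depth across several hundred kilobases either side, divided by the genome median. About 1 is normal, while 1.5 or 2 points to a heterozygous or homozygous duplication. Split reads will give me its ends and orientation.

If anything turns up, I will screen individuals from the lines and stock by breakpoint PCR and test cosegregation with stunting. I will also score stock plants individually on salt and rebuild a double with an independent allele of the shared kinase. My doubles might agree merely because they share a rearrangement.

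I have no good estimate of that risk. For now, three lines have undetermined flanking structure.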